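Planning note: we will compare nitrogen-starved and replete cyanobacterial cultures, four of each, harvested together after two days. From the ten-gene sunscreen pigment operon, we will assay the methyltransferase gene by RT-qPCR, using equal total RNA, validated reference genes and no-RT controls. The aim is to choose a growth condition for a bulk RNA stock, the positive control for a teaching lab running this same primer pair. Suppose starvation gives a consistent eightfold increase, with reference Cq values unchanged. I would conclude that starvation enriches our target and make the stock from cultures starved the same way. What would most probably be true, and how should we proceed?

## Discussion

An eightfold increase corresponds to about three cycles, which is well beyond ordinary technical scatter when consistent across four cultures per condition. The first question is whether starvation could shift the comparison without enriching the target. Starved cyanobacteria can lose ribosomal RNA, so equal total RNA need not represent equal cell numbers. Unchanged reference Cq values argue against a large general distortion or unequal inhibition, however, and target per microgram of RNA is exactly what matters for a stock. Differing genomic DNA carryover is covered by the no-RT controls, provided they are clean.

A subtler possibility is that starvation induces a different transcript across the same sequence. With random priming, RT-qPCR cannot distinguish the operon message from an antisense RNA or a transcript starting at an internal promoter. One amplicon therefore would not establish that all ten genes are induced or that more pigment is made. Neither claim is needed here. The class will use the same primer pair, and any RNA carrying that sequence will serve as a positive control under the same reverse transcription method.

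Starved cultures may also yield less RNA per flask, but the comparison itself will reveal the yield, and each reaction needs very little.

Most probably, then, starved cultures really do contain about eight times more amplifiable target per unit of total RNA, and the conclusion as worded can be held with good confidence. Go ahead and make the stock from cultures starved the same way.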